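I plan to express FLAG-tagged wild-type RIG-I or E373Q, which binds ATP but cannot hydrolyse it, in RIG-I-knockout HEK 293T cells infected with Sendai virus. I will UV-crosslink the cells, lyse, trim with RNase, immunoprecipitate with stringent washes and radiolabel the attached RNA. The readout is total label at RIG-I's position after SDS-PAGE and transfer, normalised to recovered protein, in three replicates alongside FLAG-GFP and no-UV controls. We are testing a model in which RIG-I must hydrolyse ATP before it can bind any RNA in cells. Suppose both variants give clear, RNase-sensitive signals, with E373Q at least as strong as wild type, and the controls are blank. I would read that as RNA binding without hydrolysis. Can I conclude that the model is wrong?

Let's think about what puts label at that position. It should be a short piece of RNA covalently attached to RIG-I, which requires direct contact when the UV was on. The cells were intact then, so binding after lysis shouldn't count, and the blank no-UV lane confirms that RNA isn't simply riding through the washes.

Could the label be on something else? If you use kinase and radioactive ATP, I'd wonder about a mutant that holds on to ATP, or about phosphorylation of the protein itself. But bound ATP wouldn't survive a denaturing gel, and neither would give a signal that needs UV and is sensitive to RNase. Another RNA-binding protein would have to survive stringent washes, run at RIG-I's size, be absent from FLAG-GFP and account for essentially the whole mutant band. That's a lot to ask.

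Then could something be doing the hydrolysis for the mutant? Endogenous RIG-I might have loaded first and recruited it, but you've knocked that out. And even if E373Q kept a trace of activity, crippling a required step should reduce binding. To rescue the model, you'd need both leftover activity in a hydrolysis-dead protein and retention long enough to make up the entire deficit.

Retention does matter for the size of the signal, I suppose. Hydrolysis can help RIG-I let go, so the mutant might sit on RNA longer, or crosslink more efficiently. It might also be bound mostly to host RNA, since total label can't distinguish that from Sendai RNA. Those would be problems if you were claiming equal affinity, normal viral recognition or signalling. But the model says no RNA of any kind is bound without hydrolysis, so host RNA contradicts it just as well, and more efficient crosslinking still needs bound RNA.

So yes, with those results you can conclude that the model is wrong as stated, because RIG-I can bind RNA in cells without hydrolysing ATP. I'd run it as planned.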